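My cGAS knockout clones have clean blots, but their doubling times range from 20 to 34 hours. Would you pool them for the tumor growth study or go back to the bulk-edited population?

I'd go back to the bulk-edited population, provided editing is around 85 to 90% or better. That spread in doubling times suggests clonal variation that could swamp a cGAS effect, and a pool would soon be dominated by its fastest members.

Use an early passage alongside identically handled nontargeting controls, ideally with two independent guides. Confirm loss of cGAS protein and of cGAMP production after DNA transfection, and compare indel frequencies before implantation and at endpoint to catch outgrowth of unedited cells, allowing for host DNA.

If editing is poor, repeat it on the bulk cells with Cas9 RNP. Failing that, test three or more knockout and control clones separately, and confirm any phenotype by restoring cGAS.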